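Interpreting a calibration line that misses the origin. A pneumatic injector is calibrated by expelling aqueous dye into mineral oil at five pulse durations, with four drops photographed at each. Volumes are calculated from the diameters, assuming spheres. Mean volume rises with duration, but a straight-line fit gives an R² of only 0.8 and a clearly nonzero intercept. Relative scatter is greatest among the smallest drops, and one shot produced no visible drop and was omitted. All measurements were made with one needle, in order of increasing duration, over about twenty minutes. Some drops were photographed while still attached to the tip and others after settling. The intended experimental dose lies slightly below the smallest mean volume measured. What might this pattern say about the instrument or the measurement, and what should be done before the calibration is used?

A nonzero intercept is normal for a pneumatic injector, but this calibration is too uncertain to use, especially below its measured range. A negative intercept suggests time lost to valve opening and pressure buildup. Together with the blank and the scatter among small drops, that would put the shortest pulses near the delivery threshold. A positive intercept suggests leakage from excessive balance pressure or continued flow after the pulse.

The measurement may also explain much of the poor fit. Attached and settled drops can both depart from spheres, and a 5% diameter error becomes about 15% in volume. Testing in increasing order also confounds duration with drift, such as gradual clogging.

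First watch the idle tip in oil, and adjust the balance pressure until dye neither escapes nor retreats. Then repeat with about ten shots at each of five durations bracketing the dose, in random order, photographing every drop detached and suspended. Record blanks as failures, and repeat the first setting at the end to reveal drift. Plot individual volumes without forcing the line through zero.

If scatter disappears, the method was probably responsible. If it persists only at short pulses, use a finer needle so that the dose takes longer, or inject a larger volume of diluted solution. If the injector starts a small pump for each shot, first try recalibrating at full pressure with shorter pulses, since overcoming surface tension at the tip quickly may give smaller repeatable drops. Finally, confirm the chosen setting with the real solution, and recheck for each needle.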